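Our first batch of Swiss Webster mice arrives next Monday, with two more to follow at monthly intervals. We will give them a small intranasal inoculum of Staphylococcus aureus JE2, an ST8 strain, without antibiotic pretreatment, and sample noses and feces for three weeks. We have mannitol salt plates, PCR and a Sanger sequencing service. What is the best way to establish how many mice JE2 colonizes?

Most people would count yellow colonies, confirm the species and accept ST8 by multilocus typing. However, bought mice can already carry a different ST8 strain. It may exclude JE2, leaving you with positive plates from every mouse and no JE2 on any of them.

Take nasal and fecal cultures from all three batches before dosing, even if the first is clean. Freeze any S. aureus, and drop carrier cages or handle them separately. Give each batch its own separately caged shams, and check that they stay negative.

The decisive step is to Sanger sequence the spa repeats of recovered colonies alongside JE2 and any residents. Pick 14 at random per mouse for roughly 95% detection of a 20% minority. Score different types as other strains. If a resident shares JE2's type, switch to genome comparison or a validated JE2 marker.

Report the proportion with confirmed JE2, and estimate burden as total CFU times the matching fraction. This plan is a reasoned safeguard based on sparse evidence, so verify that your assay separates the strains you actually find.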